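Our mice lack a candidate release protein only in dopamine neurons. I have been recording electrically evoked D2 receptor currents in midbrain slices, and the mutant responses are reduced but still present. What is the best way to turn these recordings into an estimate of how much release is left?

You will need additional recordings, because stimulation also recruits spared norepinephrine axons that activate D2 receptors. Although minor in controls, this input can make up roughly half of the mutant current, inflating a simple ratio. The share is poorly established, so measure yours.

In both genotypes, take a baseline, then suppress those axons with the α2 agonist UK14,304 (1 µM, about eight minutes). Switch to idazoxan (1 µM, equally long) and confirm recovery to exclude rundown. Report 100 × mutant mean / control mean, both measured in UK14,304, as the drug-resistant transmission remaining.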